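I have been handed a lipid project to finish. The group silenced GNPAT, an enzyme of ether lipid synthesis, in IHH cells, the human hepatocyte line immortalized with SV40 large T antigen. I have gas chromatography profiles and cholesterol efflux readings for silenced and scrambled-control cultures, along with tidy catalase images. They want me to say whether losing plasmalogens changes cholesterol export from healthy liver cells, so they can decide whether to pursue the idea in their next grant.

The plasmalogen signal in these profiles begins with alkyl-DHAP synthase, which enters peroxisomes when the receptor PEX7 recognizes its type 2 targeting signal (PTS2). IHH cells have no detectable PEX7. My scrambled controls are therefore probably already depleted, and unchanged efflux could simply mean there was little to remove. The images cannot reassure me, because catalase uses the separate PTS1 route. Normal β-oxidation would not help either.

The evidence comes from one stock, so I will assume the defect while testing ours beside HepG2 and, if available, PEX7-deficient cells.

1. I will measure plasmalogens first, dividing C16:0 or C18:0 dimethylacetal by the matching fatty acid methyl ester. Control skin fibroblasts must be in the same assay, since HepG2 can itself be very low.
2. I will stain catalase and thiolase. Catalase dots with diffuse thiolase mean selective PTS2 failure, while two diffuse signals suggest a general import defect.
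3. I will blot thiolase and alkyl-DHAP synthase. Both are trimmed inside peroxisomes, so seeing only larger precursors indicates failed entry.
4. I will compare α- and β-oxidation of labelled substrates with the controls, in pmol per hour per mg protein, expecting only α-oxidation to be low.
5. I will co-transfect PTS2-GFP with PEX7 or PEX5L and look for puncta three days later. Only PEX7 should restore them.
6. I will blot PEX7 and amplify every exon, watching for failure of exon 1.

Unless our stock proves normal, these data cannot settle the grant decision. I will recommend repeating the knockdown in control fibroblasts, adding HepG2 for liver relevance only if its plasmalogens measure up to theirs. Adding PEX7 back would require proof of metabolic recovery before I called those cells normal. I will also flag the baseline efflux as uncertain, since plasmalogens influence cholesterol handling and the consequences in IHH are not established.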